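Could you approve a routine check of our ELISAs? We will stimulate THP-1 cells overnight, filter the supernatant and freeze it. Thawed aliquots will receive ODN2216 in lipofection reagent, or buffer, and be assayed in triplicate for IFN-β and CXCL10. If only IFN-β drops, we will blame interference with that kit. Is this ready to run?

Blaming one assay because another reads normally can be risky, since the normal product may be a rare survivor of a general failure. When this G-rich DNA is transfected into monocytes, translation collapses and interferon disappears while CXCL10 escapes. A perfectly good kit can then take the blame.

That requires living cells to meet the DNA while they are making cytokines. Yours will have been filtered out before it arrives, so there is no translation left to shut down, and every aliquot starts with the same cytokine content.

Go ahead, with no translation assay. Split one pool, add equal volumes, and compare recovery on the same plate. Here, a selective drop does indicate interference with measuring IFN-β.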